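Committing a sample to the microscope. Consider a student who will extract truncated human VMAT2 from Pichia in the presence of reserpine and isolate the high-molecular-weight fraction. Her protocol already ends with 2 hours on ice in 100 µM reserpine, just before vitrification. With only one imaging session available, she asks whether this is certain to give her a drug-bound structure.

Her procedure is the established one, although it does not guarantee that every site fills. The heavy fraction, a complex with host cytochrome c oxidase, emerges from purification without its drug and then takes up added reserpine with no proton gradient. Since outcomes vary among laboratories, she should determine bound drug per transporter by LC-MS on either side of the incubation, removing free reserpine and subtracting a competitor blank. The size of the particle cannot supply that information. She should keep her protocol, add the measurement and book the session.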